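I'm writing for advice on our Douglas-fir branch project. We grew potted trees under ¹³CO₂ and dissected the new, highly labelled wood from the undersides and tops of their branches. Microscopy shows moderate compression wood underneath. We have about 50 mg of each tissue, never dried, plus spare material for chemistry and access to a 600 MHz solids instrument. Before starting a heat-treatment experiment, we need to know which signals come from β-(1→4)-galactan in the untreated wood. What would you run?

Plan for galactan that moves very little. In compression wood it can be immobile and disordered without ever having dried, giving broad lines that overlap cellulose. Mobility selection and INADEQUATE then recover only pieces of the assignment. The evidence is limited to severe compression wood in young plants of one pine species, so begin by checking your branches.

1. Collect a 1D cross-polarisation (CP) spectrum and direct-polarisation spectra with 2 s and 20 s delays. Should the 2 s spectrum favour sharp galactan signals, direct-polarisation INADEQUATE is still suitable. If the carbohydrate region remains broad, continue below.

2. Acquire a 2D ¹³C–¹³C CP proton-driven spin diffusion spectrum of the underside wood at room temperature and 12 kHz spinning. Use 1 ms ramped contact, 2 s recycling and about 7 ms of indirect acquisition. Set mixing to 30 ms so that C4 reports mainly on its own residue.

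3. Repeat this unchanged on the top-side, or opposite, wood, which provides similar background with much less galactan.

4. Apply 50 Hz exponential broadening in the direct dimension and a squared sine bell in the indirect dimension of both datasets.

5. Take slices from each at 78.5 ppm, the C4 of 4-linked galactose, and 69.5 ppm, the C4 of terminal galactose.

6. At both positions, compute underside slice − k × top-side slice. This is what separates galactan from the overlap, so take care over it. Start with the k that equalises cellulose C4 at 89 ppm, try values on either side, and discard peaks that wander.

7. Read off the shifts, requiring a full galactose pattern in each difference. Backbone C1 should fall near 105 ppm, C2, C3 and C5 within 72–76 ppm, and C6 near 62 ppm.

8. Confirm galactan enrichment by sugar analysis or immunolabelling of your spare material.

When you move on to heating, don't treat difference intensities as galactan amounts. The reference has some galactan of its own, and its other polymers differ.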